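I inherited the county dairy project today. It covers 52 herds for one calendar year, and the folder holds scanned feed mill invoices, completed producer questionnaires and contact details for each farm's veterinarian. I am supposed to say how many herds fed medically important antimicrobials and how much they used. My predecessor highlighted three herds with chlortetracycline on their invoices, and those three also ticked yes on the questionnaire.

The natural first move is to treat the questionnaires as confirmation and write down three. But what would I see if a fourth herd had bought premix from its veterinarian for a week of scours? The mill would have nothing, and the producer could easily tick no, thinking of it as doctoring calves. My folder would look exactly as it does now.

So I need those contact details. I will ask every practice for sales and prescriptions, handwritten and still-valid older ones included, and ask producers specifically about outbreak treatments in feed or milk. Each prescription gets linked to a delivery, a clinic sale or nothing, and each delivery gets checked for a prescription. Any purchase or reported use puts a herd in the count, while unfilled prescriptions go on their own list.

For amounts, kilograms of feed times mg/kg over 1000 gives grams, which I will prorate to the year and divide by cow-years. Until the clinics reply, my draft will say "at least three" and explain which supply route remains unchecked.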